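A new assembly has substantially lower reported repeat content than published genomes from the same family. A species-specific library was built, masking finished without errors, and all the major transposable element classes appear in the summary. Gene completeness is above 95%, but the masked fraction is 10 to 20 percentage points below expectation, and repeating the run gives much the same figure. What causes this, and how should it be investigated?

The likeliest cause is incomplete annotation, either families absent from the library or uncounted tandem arrays, followed by repeats missing from the assembly, especially if it used short reads. Differences in published methods and a truly smaller genome are the other candidates. High gene completeness says little about repeat recovery, and seeing every major class doesn't mean that most families were found.

First compare assembly length with a flow cytometry or k-mer estimate of genome size. A substantial shortfall suggests missing or collapsed repeats. Map the reads back and look for repeats at several times the single-copy depth. If you find many, check whether repetitive contigs were discarded during purging or filtering, and restore them or reassemble with long reads.

If the size is right, run one relative's published assembly through your exact pipeline, including library construction. If its figure also drops, the gap is methodological. Check whether the published totals included unknown and tandem repeats, and whether gaps counted towards genome length. Compare individual classes cautiously, since pipelines can label the same repeats differently.

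Run Tandem Repeats Finder (TRF) separately, because RepeatModeler targets interspersed elements and RepeatMasker's tandem search targets short units, so long satellite arrays can escape both. Use a maximum period of 2000 on a copy with interspersed repeats hardmasked. Merge the hits with RepeatMasker's intervals, and use that union for both the total and the softmask. This could close the gap in a large long-read assembly, but may add little if arrays are scarce or collapsed.

To improve the library, run RepeatModeler2 with -LTRStruct or add EDTA results, since RepeatModeler's sampling can miss less abundant families. Keep the unknowns, check that host gene filtering didn't remove transposon proteins, and add curated families from related species. Remask with RepeatMasker's -s option to recover more diverged copies.

If the gap remains, estimate repeats independently of the assembly with dnaPipeTE or RepeatExplorer2, using about 0.1 to 0.5x of short reads with organelle sequences removed. Treat a relative's reads identically, as these methods underestimate old repeats. If your species is lower there too and has a smaller genome, the difference is probably biological. Gaps of this size do occur within families.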